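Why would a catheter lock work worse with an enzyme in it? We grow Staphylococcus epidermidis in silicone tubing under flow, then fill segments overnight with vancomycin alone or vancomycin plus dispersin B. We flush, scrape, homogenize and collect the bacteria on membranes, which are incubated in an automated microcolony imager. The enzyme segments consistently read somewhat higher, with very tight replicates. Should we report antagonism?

Dispersin B digests the polysaccharide that holds many S. epidermidis strains together, and your imager counts spots of growth. A spot can start from one cell or from a whole aggregate that survived homogenization. The reading is thus living cells divided by mean living cells per founding particle. If the enzyme made those particles six times smaller while survivors fell to a third, your reading would double. Tight replicates offer no protection against this, so hold off on antagonism and do the following.

1. Set up locks containing buffer (V), dispersin B alone (E), vancomycin alone (A) and both (C). Count the drained locks and flushes as well as the wall material.

2. Work in mean log10 counts. If E exceeds V, suspect dispersal, although growth is also possible. Equality does not rule it out, because flushing removes loosened cells.

3. Put a confidence interval on (C − A) − (E − V). A value below zero points to improved killing, assuming the enzyme inflates counts about equally whether or not vancomycin is present.

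4. Compare cluster areas and free cells at the lumen surface, mid-film and tubing wall. Stain the polysaccharide, for example with labelled wheat germ agglutinin, to check its removal.

5. Most importantly, examine the suspensions you filter. If aggregation differs, wash away the vancomycin, divide samples from all four groups, and give half a short digestion or gentle sonication. Use an exposure at which counts level off and a dispersed control culture is unharmed, then verify matching particle sizes.

The adjustment and the extra dispersal step are not established for your setup, so those controls matter. Once dispersion matches, lower totals with the combination support benefit, equal totals mean no detectable extra killing, and higher totals make antagonism worth investigating. Until then, report higher recoverable counts, with the effect on killing unresolved.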